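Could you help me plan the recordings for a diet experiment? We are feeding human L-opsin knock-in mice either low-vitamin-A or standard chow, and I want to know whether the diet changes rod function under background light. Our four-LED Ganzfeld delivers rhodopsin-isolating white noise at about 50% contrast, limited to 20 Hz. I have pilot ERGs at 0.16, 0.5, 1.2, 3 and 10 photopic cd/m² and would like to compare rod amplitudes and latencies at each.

Plan to sort the waveforms by polarity before comparing diets. Your 3 and 10 cd/m² settings lie in the range, about 2.5 to 10, where the rhodopsin impulse response can look like a cone response turned over, with nearly the same size. It rises near 15 ms and dips near 40 ms. A routine search would score that dip as the rod N1, so if the groups reverse at different levels, you could report a dietary delay that does not exist.

First, run both rhodopsin and L-opsin isolation twice at every background, keeping mean chromaticity matched. Add an unmodulated run to estimate noise.

Second, derive impulse responses by cross-correlating with the excitation of the targeted pigment, and put the noise run through the same code. Avoid LED waveforms as references, since some oppose that excitation.

Third, and most importantly, overlay each rhodopsin result on the noise, the 0.16 cd/m² rod response and the sign-reversed L-opsin response for that background. Look for the rod pattern of N1 near 32 ms, P1 near 60 ms and N2 at 105 to 140 ms. Keep the sign of any correlation, because r² conceals reversal.

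Fourth, admit only rod-shaped levels to the amplitude and latency curves, and compare diets where both groups qualify. Display the reversed traces separately with their sign intact, and never code them as zero.

Fifth, set baseline from the opening 6 ms of accepted traces. Read both troughs against it, P1 against N1, and all times from zero lag.

Finally, correlate the duplicate runs sample by sample. Be wary near 2.5 cd/m², where repeatability can collapse.

The evidence across labs is mixed, so try this on a few standard-chow animals to see whether and where your setup shows the transition. Keep the controls on the knock-in background too, because wild-type M-opsin overlaps rhodopsin too closely for good isolation.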